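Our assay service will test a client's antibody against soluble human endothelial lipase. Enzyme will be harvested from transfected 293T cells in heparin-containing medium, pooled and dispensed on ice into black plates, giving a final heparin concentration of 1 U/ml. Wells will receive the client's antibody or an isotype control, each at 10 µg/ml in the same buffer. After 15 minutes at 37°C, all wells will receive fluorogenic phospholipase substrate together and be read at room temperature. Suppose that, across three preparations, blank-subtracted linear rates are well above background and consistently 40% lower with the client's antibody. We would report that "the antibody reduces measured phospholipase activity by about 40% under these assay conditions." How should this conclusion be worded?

The harvested medium brings more than endothelial lipase. It may contain other phospholipases from the 293T cells, plus lipoproteins if serum was used, and a blank does not necessarily remove their contribution. That would matter if you claimed that 40% of the lipase itself was inhibited, but your sentence refers only to measured phospholipase activity.

Heparin releases the enzyme from cell surfaces, and can also remain bound, affecting its stability or covering an epitope. The percentage could therefore differ in plasma or on endothelium. However, both arms contain 1 U/ml, so the comparison holds. Similarly, the enzyme may lose activity during 15 minutes at 37°C, but the isotype wells undergo the same warming. If the antibody accelerates that decay, it still reduces activity, and you propose no mechanism. Cooling during the read could distort rates, although simultaneous substrate addition and linear traces argue against a meaningful effect.

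The antibody stock adds protein and buffer components, either of which could interact with a lipid substrate. An isotype control at the same concentration in the same buffer accounts for those general effects. Any constant fluorescence from the antibody would shift the intercept without changing the slope, and substantial quenching by 10 µg/ml of unlabelled immunoglobulin is implausible. The substrate is artificial and may behave differently from HDL phospholipid, but "under these assay conditions" already sets that limit. Agreement across three preparations, well above background, makes an odd batch or subtraction noise unlikely.

Your conclusion is sound, and I would confidently keep it, simply naming the dose and comparator: "At 10 µg/ml, the antibody reduces measured phospholipase activity by about 40% relative to an isotype control under these assay conditions (three enzyme preparations)."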